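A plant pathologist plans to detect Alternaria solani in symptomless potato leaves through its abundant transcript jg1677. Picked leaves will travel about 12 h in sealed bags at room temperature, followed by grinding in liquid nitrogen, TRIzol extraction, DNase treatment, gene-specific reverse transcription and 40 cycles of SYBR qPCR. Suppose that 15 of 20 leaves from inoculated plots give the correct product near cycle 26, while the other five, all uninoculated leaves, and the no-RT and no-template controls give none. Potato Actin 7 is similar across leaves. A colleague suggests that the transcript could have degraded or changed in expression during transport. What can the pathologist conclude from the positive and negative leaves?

I'll follow the transcript from the fungus to the cycle number. In the bag, it sits inside living fungal cells, on or in a leaf that is still alive and moist. It is being made as well as turned over, so I wouldn't expect the wholesale decay seen in crushed or rotting tissue. Expression could shift, perhaps severalfold, but would that matter? Taking roughly cycle 35 as the limit of reliable detection, a leaf at cycle 26 has about a 500-fold margin. Transport is unlikely to erase that much in five leaves while leaving fifteen strongly positive, and it cannot create a fungal transcript where there is no fungus.

Could the signal grow instead? Hyphae may extend and surface spores may germinate in a humid bag. That limits what I can say about fungal load or penetration at picking, but the fungus still had to be on the leaf.

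Next, liquid nitrogen and TRIzol stop RNase activity. Some RNA stays in unbroken hyphae or is lost at phase separation, and a small infection could be left behind entirely if only part of the leaf is extracted. Similar Actin 7 argues against gross loss or inhibition, although it cannot show that the sampled tissue contained fungus. At reverse transcription and PCR, the clean no-RT controls exclude genomic DNA, while the correct product and the negative uninoculated and no-template samples argue against host amplification and contamination.

I would conclude that the assay detected A. solani RNA, very probably from living fungus, in 15 of 20 symptomless leaves from inoculated plots, and that transport does not undermine this. The other five had no detectable transcript. They most likely escaped infection or carried too little fungus in the sampled tissue, so I would report them as not detected, without declaring their plants free of infection.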